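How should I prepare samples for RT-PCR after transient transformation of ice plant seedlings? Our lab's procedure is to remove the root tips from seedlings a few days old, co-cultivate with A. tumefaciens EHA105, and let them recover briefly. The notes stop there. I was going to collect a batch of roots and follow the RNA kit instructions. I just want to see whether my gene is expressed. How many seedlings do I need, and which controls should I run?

The detail that stands out is EHA105 paired with a root harvest. In young ice plants, that strain expresses mostly in cotyledons, and roots show nothing on GUS staining. Removing the tip is worthwhile because more seedlings get transformed, but the wound does not predict the expressing organ. Collect cotyledons, since roots invite a false negative and whole seedlings probably water down the transcript.

1. Use three-day-old seedlings with the tips removed, and bacteria induced in acidic AB-MES medium with 200 µM acetosyringone. Five-day-old seedlings also work, whereas week-old ones respond poorly. Co-cultivate for two days.

2. Give a second batch an intron-containing GUS reporter, preferably with the same strain and promoter, and stain them whole at harvest. The bacteria cannot splice this reporter, so it shows which plant organ is expressing.

3. Following one day of recovery, detach the cotyledons from your experimental seedlings, blot them and freeze them without delay. Keep hypocotyls and roots out.

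4. Weigh some spare cotyledon pairs and calculate seedlings per pool as n = target mass / mass per pair, without exceeding column capacity. The number contributing signal is n × fraction of seedlings that stain × fraction of those stained in cotyledons. Until you have your own counts, assume roughly three quarters of n. The proportion of expressing cells may be much smaller.

5. Run a plant reference transcript, a no-RT control and a plasmid control. If your cDNA yields only the reference, check the stained seedlings before suspecting the construct.

The evidence here is thin, so do not skip the stain. Sensitive RT-PCR might pick up root expression that staining misses, and other plants, strains or delivery methods need their own map. If you specifically need roots, try A. rhizogenes A4 or A8196 and sample one to two days after co-cultivation, though that option is less well established.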